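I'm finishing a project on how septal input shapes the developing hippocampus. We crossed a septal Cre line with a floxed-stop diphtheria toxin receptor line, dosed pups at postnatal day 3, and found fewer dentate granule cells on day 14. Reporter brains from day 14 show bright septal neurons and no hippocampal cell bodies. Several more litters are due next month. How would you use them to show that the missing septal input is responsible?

Spend the first litter on undosed reporter brains at day 3. Search the whole hippocampus and its other inputs, and regard any weakly fluorescent population as potentially killed. Your day 14 images cannot clear those cells: the recombined allele persists, but its signal may not, and a trace of receptor can be lethal.

Use the next litters for daily collections through day 14, staining for apoptosis and clustered microglia. Death outside the intended target can crest five to six days after injection and subside almost immediately. That schedule rests on limited evidence from another line, so leave no gaps.

At the endpoint, count each hippocampal layer in fixed-width strips. Divide by counts from toxin-injected Cre-negative littermates and multiply by 100. Only populations that were dark on day 3 qualify as specificity controls.

Finally, lesion the septum without your driver, for instance by local receptor delivery. In other animals, ablate any additional population you discovered. You can attribute the granule cell deficit to the septum if the septal lesion recreates it and the other does not.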